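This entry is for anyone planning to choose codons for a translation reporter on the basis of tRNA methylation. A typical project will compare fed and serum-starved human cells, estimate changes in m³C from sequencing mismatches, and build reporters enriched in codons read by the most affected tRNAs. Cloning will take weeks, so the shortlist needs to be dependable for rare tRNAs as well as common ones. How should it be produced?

The shortlist depends on getting enough cDNAs past each methylated base, so step 3 deserves the most attention.

1. Spike each sample with synthetic m³C RNA, then ligate the 3′ adapter. The spike-in helps distinguish a poor reaction from a biological loss.

2. Incubate about two-thirds with AlkB D135S for two hours at 25 °C, and divide the rest into untreated replicates. Demethylation reveals which mismatches depend on a removable methyl group.

3. Make cDNA with ProtoScript II in its supplied buffer, adding 1 mM dNTPs, 10 mM DTT and RNase inhibitor, for one hour at 42 °C. Do not substitute HIV-1 reverse transcriptase for the sake of its error rate. In one synthetic m³C context it stops more often without giving more mutations, probably owing to the enzyme, though possibly to reaction conditions. Losing informative reads could push rare tRNAs off your shortlist.

4. Continue for 16 hours at 35 °C if you wish, treating all samples alike. With this extension, ProtoScript II picks up nearly all established human tRNA sites, but the extra time is not shown to improve detection.

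5. Attach the second adapter to the cDNA, so that shortened products stay in the library, and sequence.

6. Compute each cytidine's mutation rate as non-C calls / coverage, and its AlkB sensitivity as 1 − (treated rate / untreated rate). Try minimums of 20 reads, 20% mutation and 50% sensitivity, checking unmodified cytidines and replicates before settling them.

7. Inspect position 32 of serine and threonine tRNAs as positive controls. A strong site should show roughly 80% mutation and almost none after AlkB. Confirm any new site independently.

8. Compare fed and starved rates site by site, because uncalibrated rates report only relative changes. Choose reporter codons from the tRNAs whose AlkB-sensitive signal shifts consistently across independent cultures.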